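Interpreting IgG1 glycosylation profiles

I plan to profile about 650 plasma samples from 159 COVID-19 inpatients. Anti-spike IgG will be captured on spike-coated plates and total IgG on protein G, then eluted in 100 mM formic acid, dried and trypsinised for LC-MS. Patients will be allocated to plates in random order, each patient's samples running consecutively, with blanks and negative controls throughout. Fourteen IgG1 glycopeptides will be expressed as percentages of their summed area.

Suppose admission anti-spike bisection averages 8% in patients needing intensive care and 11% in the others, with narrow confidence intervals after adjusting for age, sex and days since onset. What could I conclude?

Expressing glycopeptides as percentages largely cancels differences in how much antibody was captured. Plate effects or instrument drift could still shift the values, but to create this gap they would have to track intensive care status, which random allocation makes unlikely. Running each patient's samples together does not undo that protection, as each contributes one admission value. Age, sex and illness timing are already accounted for.

You could conclude that lower anti-spike IgG1 bisection at admission is associated with needing intensive care, by about three percentage points, or roughly a quarter in relative terms. Your total IgG1 profiles will show whether that association is particular to the anti-spike response.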